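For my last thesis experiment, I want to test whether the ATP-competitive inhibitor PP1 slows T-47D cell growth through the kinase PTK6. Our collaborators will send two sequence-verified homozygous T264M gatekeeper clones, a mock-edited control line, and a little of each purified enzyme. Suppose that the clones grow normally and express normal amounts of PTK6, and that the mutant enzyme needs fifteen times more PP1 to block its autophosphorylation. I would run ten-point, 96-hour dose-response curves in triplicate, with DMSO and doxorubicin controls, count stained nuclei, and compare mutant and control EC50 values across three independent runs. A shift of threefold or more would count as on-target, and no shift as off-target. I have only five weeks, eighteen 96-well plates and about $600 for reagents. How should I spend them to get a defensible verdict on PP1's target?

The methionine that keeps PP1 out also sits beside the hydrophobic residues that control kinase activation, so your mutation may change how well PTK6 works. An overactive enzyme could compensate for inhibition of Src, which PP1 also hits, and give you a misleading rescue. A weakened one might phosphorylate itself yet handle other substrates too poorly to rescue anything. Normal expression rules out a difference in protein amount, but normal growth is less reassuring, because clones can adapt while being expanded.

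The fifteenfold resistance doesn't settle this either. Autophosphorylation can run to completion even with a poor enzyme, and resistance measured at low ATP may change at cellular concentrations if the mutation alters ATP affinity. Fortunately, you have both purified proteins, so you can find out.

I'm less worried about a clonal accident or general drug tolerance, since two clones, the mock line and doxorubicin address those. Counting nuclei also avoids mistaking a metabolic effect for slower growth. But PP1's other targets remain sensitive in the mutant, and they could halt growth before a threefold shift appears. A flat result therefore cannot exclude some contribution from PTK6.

If the clones did adapt to a weaker PTK6, which kinase took up the work? A Src family member is a plausible candidate, and greater dependence on it could sensitize them to PP1 enough to cancel real resistance. Purified enzymes cannot reveal that, so the plates need to separate PP1's two actions.

Add a PTK6 inhibitor that spares Src and a selective Src family inhibitor that spares PTK6. Spend week one comparing initial rates on a peptide with equal amounts of each enzyme at about 1 mM ATP, including a check that the mutant resists PP1 and the new PTK6 inhibitor. Then drop to duplicate wells, so three runs with these compounds, PP1 and doxorubicin take fifteen plates.

If mutant activity is near normal and both clones resist only PP1 and the other PTK6 inhibitor, call the effect on target. If they are instead hypersensitive to the Src inhibitor, but not to the new PTK6 inhibitor or doxorubicin, compensation is likely, and a missing PP1 shift leaves the target unassigned.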